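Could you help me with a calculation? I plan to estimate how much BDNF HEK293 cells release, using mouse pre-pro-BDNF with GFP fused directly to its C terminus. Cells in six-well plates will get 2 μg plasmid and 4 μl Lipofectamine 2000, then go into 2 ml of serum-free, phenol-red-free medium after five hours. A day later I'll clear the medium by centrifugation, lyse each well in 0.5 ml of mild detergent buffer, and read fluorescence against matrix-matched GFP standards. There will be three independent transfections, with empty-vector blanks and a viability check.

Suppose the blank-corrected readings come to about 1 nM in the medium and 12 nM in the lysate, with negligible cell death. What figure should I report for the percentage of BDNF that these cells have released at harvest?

I'll start with amounts, since the volumes differ. The medium holds 1 nM × 2 ml = 2 pmol, and the lysate holds 12 nM × 0.5 ml = 6 pmol, so 25% of the recovered signal is outside the cells. Matched standards handle the buffer differences, and negligible death makes leakage unlikely. But what must I assume to call that BDNF?

First, the fusion would have to behave like untagged BDNF. It is tempting to think the tag cancels because it appears in both fractions, but it can alter the very step that divides them. Mature BDNF is only about 14 kDa, with its C terminus close to the cystine knot, and here each subunit carries 27 kDa of GFP without a linker. That could readily hinder folding, processing and export, while retained molecules still fluoresce because GFP folds independently. As a rough illustration, halving the released fraction would make a true 50% read as 25%. An effect that large is plausible, and none of the controls would reveal it.

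Second, fluorescence would have to count BDNF equally well in both fractions. The standards are soluble, mature GFP, whereas the lysate includes newly made, still dark protein, and secreted BDNF can stick to plastic or cell surfaces. Either fraction may also contain pro-BDNF-GFP or clipped GFP. These errors pull in different directions, so I can't assume they cancel, although I worry more about the tag's effect on export.

I would report that 25% of the recovered GFP fluorescence from BDNF-GFP was in the medium at harvest. I wouldn't report it as the percentage of BDNF released, which it more likely underestimates. For that figure, I would transfect untagged BDNF in parallel and measure both fractions by an immunoassay with known pro and mature specificity and checked spike recovery, adding BDNF and GFP blots to identify the fluorescent species.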